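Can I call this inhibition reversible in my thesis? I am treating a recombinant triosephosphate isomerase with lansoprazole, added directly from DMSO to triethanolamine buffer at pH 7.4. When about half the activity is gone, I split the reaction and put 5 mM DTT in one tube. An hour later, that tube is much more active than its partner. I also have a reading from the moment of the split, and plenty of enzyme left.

Compare the DTT tube with your reading at the split. If they match, nothing was recovered. DTT simply consumed the free drug while the partner tube kept declining. You need a climb above that earlier value to claim reversal.

A flat line is quite plausible with your preparation. The textbook disulfide comes from acid-activated lansoprazole, whereas drugs of this class used without acid can modify cysteine in a way that resists reductants. The favoured explanation is a carbon-sulfur bond at C2 of the benzimidazole, although the resistance is better supported than the structure.

To settle it, make further splits near 75% and 20% activity and follow them over time. Measure thiols just before DTT and 15 minutes afterwards, spinning out precipitate, desalting and redetermining protein each time. Using Ellman's reagent in SDS and a 1 cm cuvette, divide ΔA412 by the product of 13,600 and the monomer molarity.

If both activity and thiols stay down, write that DTT prevented further inactivation without reversing it. Try reducing denatured protein before excluding a hidden disulfide.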